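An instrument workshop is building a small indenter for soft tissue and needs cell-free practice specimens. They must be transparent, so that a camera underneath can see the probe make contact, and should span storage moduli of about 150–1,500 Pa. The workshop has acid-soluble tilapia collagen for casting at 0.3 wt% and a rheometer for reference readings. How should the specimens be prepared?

Question 1. The usual approach is to neutralize collagen and stiffen it with EDC and NHS at an NHS:EDC ratio near 0.5. Why does that fall short?

Answer. Neutralization encourages fibrils that would cloud the camera's view. Even when the collagen is gelled directly from acid, that ratio makes stiffness an irregular function of dose. Use unneutralized pH 3 collagen and a molar ratio of 0.1.

Question 2. Which concentrations should the workshop cast?

Answer. It should run from 22 mM EDC with 2.2 mM NHS to 100 mM EDC with 10 mM NHS, mixing cold at equal salt and setting overnight at 25 °C. Stiffness grows steadily across that span and then saturates. A specimen made with 10 mM EDC would be too flimsy to use.

Question 3. Can the specimens be labeled from the recipe alone?

Answer. No, because the expected moduli come from just one laboratory, and lot, salt and pH can shift them. Take rheometer readings for 22, 50 and 100 mM specimens at 37 °C after 24 hours, then estimate intermediate values from neighboring points.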